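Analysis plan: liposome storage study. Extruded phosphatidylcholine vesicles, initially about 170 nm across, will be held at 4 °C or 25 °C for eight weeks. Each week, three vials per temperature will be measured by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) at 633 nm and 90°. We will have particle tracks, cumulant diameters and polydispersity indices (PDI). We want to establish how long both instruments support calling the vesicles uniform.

At this wavelength and angle, scattering per vesicle peaks near 225 nm and vanishes near 350 nm in the thin-shell model. Converting NTA counts to intensities therefore tends to hide both tails. It typically leaves the relative variance about 40% below the PDI without reconciling the means, so a broadening sample could keep passing. We will retain number weighting for every vial.

1. We will estimate the distribution by iterative maximum likelihood from a flat start, stopping when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%.
2. From number fractions pᵢ at diameters dᵢ, we will calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m².
3. We will plot m with the cumulant diameter and RV with PDI, labelling weightings and judging both widths against the customary 0.1 cutoff.

We expect RV usually within 0.05 of PDI, and m up to 20% below DLS, or 25–40% below as PDI nears 0.3. Larger gaps will prompt bead and aggregate checks. These tolerances rest on limited evidence, so we will verify them at baseline.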